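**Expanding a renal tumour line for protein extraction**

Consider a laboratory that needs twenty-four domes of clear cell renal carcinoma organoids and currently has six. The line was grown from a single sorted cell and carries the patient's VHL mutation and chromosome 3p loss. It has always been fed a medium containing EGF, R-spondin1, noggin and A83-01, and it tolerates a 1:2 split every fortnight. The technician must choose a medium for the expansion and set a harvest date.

The technician should continue with the present medium. Two rounds of splitting will take six domes to twelve and then to twenty-four. If the cultures are ready to split today, the harvest can be booked for about four weeks from now, allowing the final domes a fortnight to fill.

The choice needs more thought when a culture is started from a piece of kidney tumour. Such tissue can carry normal epithelium, which benefits from R-spondin1 and A83-01, whereas the carcinoma generally needs EGF but neither of those supplements. Leaving the two out then helps to keep normal cells from taking over.

This line, however, descends from one cell and bears the tumour's alterations. It contains no normal population for the supplements to encourage. Comparing reduced media against normal kidney would take weeks without improving purity, and a new recipe could alter the proteins being measured.

Feed on the usual schedule, keep the seeding density consistent and record the passage number. At harvest, remove the matrix in the cold and wash the organoids before lysis.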